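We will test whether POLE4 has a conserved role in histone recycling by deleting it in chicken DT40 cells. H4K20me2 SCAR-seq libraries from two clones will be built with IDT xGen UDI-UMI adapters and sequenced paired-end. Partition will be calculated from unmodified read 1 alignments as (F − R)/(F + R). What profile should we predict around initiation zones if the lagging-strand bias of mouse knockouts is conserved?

This prediction requires translating a biological direction into a plotted sign. Such translations depend on which strand the sequencer reports, and the wrong assumption yields a clean mirror image. Here, a conserved function could be mistaken for one that is reversed in birds.

A lagging-strand bias conventionally plots positive on the left and negative on the right. However, these adapters reportedly read out the nascent strand's complement, for reasons unknown. I would therefore expect your formula to give negative on the left and positive on the right, although support for the inversion is limited.

Please specify (R − F)/(R + F), with no further strand swap, and predict the conventional profile. The chicken mutant cannot validate its own orientation, so include H4K20me2 from mouse MCM2-2A cells, prepared and analysed identically. That leading-biased control should run from negative to positive across initiation zones.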